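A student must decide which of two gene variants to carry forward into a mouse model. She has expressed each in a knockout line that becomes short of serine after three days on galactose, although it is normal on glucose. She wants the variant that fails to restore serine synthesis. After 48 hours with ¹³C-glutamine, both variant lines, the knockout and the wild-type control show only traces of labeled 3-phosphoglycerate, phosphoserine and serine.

**Can she choose yet?**

No. Glutamine barely labels the precursor, so failed rescue and successful rescue look alike.

**What should she run?**

She should spike [U-¹³C₆]glucose into each established galactose culture without changing the medium, then extract at 10 and 30 minutes. Such brief exposure labels 3-phosphoglycerate well, and an established block can survive it.

**Which variant should she pick?**

She should confirm strong, similar 3-phosphoglycerate labeling and check that the knockout still differs from wild type. She should then pick the variant whose phosphoserine and serine M+3 fractions remain low, like the knockout's.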